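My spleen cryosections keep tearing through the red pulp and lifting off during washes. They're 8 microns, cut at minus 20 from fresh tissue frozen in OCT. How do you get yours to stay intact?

Try cutting warmer, around minus 13 to minus 15, because spleen is brittle at minus 20. Let the block equilibrate for 30 minutes, then cut slowly with a fresh blade. Eight microns is fine.

For the lifting, collect onto room temperature charged slides, such as Superfrost Plus, and air dry for an hour. Fix in cold acetone for 10 minutes and dry again before washing gently in a jar. If you need to preserve GFP, use prefixed tissue as below.

If sections still tear and look full of holes, suspect ice damage, and freeze the next blocks in isopentane on dry ice. The fallback is 4% paraformaldehyde for 2 to 4 hours, then 30% sucrose overnight before embedding, though you should check that your antibodies tolerate fixation.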